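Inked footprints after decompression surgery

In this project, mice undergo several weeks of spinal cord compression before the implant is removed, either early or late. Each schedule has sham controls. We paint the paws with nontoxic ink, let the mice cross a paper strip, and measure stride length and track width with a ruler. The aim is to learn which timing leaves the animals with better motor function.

1. Accompany footprints with von Frey and tail flick tests at baseline and fortnightly. Surgery might preserve strength yet increase pain, and guarded steps can make the stronger group look weaker.
2. Measure endpoint swim speed, because buoyancy spares sore paws.
3. Train and test on the rotarod only at the endpoint, because practice might provide rehabilitation.
4. Rank schedules by those two tasks against shams. Short, wide tracks with better performance and hypersensitivity suggest guarding.
5. Repeat prints under a non-sedating analgesic, because that interpretation remains tentative.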